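A trawler's transmitter can fall silent on the way into harbour and resume on the way out. Software that recognizes port calls only from positions inside the harbour then reports one long voyage, although a landing receipt shows that the boat docked.

Plant geneticists lose real events too when they keep only mutations common to all replicate plantlets, because plantlets of one line can carry different deletions. Both procedures insist on evidence that a true event need not leave.

**Exercise**

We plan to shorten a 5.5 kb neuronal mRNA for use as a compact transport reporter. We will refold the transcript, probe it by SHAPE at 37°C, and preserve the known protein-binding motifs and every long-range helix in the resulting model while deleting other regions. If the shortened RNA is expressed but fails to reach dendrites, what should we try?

**Solution**

One criterion decided what was dispensable, so anything essential that failed it was cut without examination. The model is the harbour boundary or the consensus list. A helix formed only within transport granules would probably escape it, as the silent docking does. We may have deleted one of its strands, though other explanations remain.

Because SHAPE restraints describe the commonest refolded structure, they can obscure functional contacts that extra sampling also misses. Fold the original sequence without them, permitting pairs at any distance. Find helices unique to that fold that lost a strand in the deletion, including reactive ones and those with local alternatives. Test the most probable by compensatory mutation in the full-length RNA, and return both strands of any supported pairing to the reporter.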